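Polymer-coated beads can stay dispersed through a whole series of tubes containing short-chain polyethylene glycol. Doses scaled from long chains are far too low, possibly because small coils slip into the coating, and the short polymer looks useless.

An antifungal peptide can instead stop yeast growing altogether at a supposedly gentle dose. The allowance for potency lost in growth medium suits its relative, but this peptide loses none, probably partly through salt tolerance. In both cases, a borrowed conversion delivers an unintended treatment.

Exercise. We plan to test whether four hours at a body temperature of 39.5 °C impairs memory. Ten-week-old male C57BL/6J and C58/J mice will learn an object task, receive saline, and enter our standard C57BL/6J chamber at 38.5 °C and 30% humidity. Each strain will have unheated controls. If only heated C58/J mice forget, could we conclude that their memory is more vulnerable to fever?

Solution. One group's recipe is being trusted to give another the same exposure, so any difference in delivery will masquerade as a difference in response. The chamber setting is the converted dose, and C58/J, like the tolerant peptide, gets more than intended. Unheated controls cannot correct this, so greater vulnerability would not follow.

At 38.5 °C, C57BL/6J holds 39.5 °C while C58/J exceeds 40 °C, although it is cooler at rest. C58/J needs about 33.5 °C. Pilot two or three mice with transponders from there, reading every five minutes and adding 0.5–1 °C only after a plateau below target. Remove and cool any at 40.5 °C or in distress. Compare memory once individual traces in both strains stay within 39–40 °C, and report both chamber settings.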